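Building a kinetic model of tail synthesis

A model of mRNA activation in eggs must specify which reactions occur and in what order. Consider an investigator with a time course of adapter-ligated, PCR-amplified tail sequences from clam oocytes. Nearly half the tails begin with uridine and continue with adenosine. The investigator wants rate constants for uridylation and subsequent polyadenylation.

The usual approach fits rates directly to the base frequencies, which risks modeling a product of library preparation. Such amplicons can greatly overstate initial uridine, and a good fit to the same reads cannot reveal this.

Before fitting, prepare ribodepleted RNA-seq libraries from matching time points. For each transcript, collect at least a few dozen reads crossing into the tail, and divide uridine calls by tail coverage at each position. Include an early uridylation step only if both preparations agree on frequency and location, and individual reads show uridine preceding adenosine. Otherwise, report the signal as potentially technical and assign it no rate.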